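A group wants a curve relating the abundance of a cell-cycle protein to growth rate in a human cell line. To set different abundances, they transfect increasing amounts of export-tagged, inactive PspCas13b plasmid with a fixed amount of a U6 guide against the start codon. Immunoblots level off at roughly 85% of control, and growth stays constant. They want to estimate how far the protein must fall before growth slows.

One would ordinarily fit these points, but they cover too little depletion to locate a threshold.

Repression requires occupied start codons. Occupancy requires cytoplasmic Cas13-guide complexes, which cannot outnumber cytoplasmic guides. Because U6 guides are chiefly nuclear, adding protein soon stops helping.

The guide therefore needs exporting. A human U1 promoter (about 400 bp) with +1 adenosine provides a capped, exportable transcript. Substituting spacer and repeat for the entire snRNA body, including stem-loop 4 and the Sm site, avoids re-import. Keeping the native downstream region and 3′ box provides end processing.

Evidence is mostly reporter-based, so confirm deeper depletion by immunoblot before refitting.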